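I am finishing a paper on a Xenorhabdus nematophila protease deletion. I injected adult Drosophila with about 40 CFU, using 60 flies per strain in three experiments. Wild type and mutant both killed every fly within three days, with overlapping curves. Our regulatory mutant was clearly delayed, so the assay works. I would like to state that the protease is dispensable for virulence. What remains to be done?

You need a comparison at a dose that leaves a few wild-type-infected flies alive. With such a lethal bacterium, even 40 CFU can hide a mild defect, probably because the weakened strain still outruns host defenses. Neither consistent repeats nor your delayed control excludes this.

1. Titrate wild type through about 40, 13 and 4 CFU, then refine toward 90–95% mortality. Evidence for any particular cell number is thin, so trust your own titration.
2. Check that survivors were probably infected. At a mean of m cells, the fraction receiving none is exp(−m), which is negligible at 13 but about 2% at 4.
3. Inject both strains at the chosen dose and threefold higher, keeping your group sizes and independent repeats. Plate the suspensions to exclude underdosing of the mutant.
4. Follow flies for four days or more, apply a log-rank test at each dose, and give both death times and the proportion surviving.

A difference at only the lower dose suggests a modest role, ideally confirmed by complementation. Your present data support only an absence of detected difference at 40 CFU.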